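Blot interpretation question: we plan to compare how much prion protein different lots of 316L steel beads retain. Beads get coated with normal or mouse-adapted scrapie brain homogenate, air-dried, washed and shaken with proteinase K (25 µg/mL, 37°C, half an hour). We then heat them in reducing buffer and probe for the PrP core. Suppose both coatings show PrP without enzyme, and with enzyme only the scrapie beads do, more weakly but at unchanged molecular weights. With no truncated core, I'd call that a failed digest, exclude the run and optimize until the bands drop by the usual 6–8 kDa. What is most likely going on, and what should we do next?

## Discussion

A failed digest would be expected to leave PrP on both kinds of bead. Instead, the normal signal disappears and the scrapie signal weakens, which argues against inactive enzyme or general inhibition by the steel. Heavier loading on the scrapie beads could leave an undigested remainder, so incomplete digestion is not excluded, but the missing shift alone does not establish it.

The usual drop of 6 to 8 kDa requires proteinase K to reach and remove the flexible N terminus of aggregated PrP. That expectation comes from material in suspension. Here the aggregates have been dried onto metal, and the N terminus contains histidine-rich repeats that bind metal ions, so it could plausibly be held against the surface or buried in the deposit. Some molecules would then survive intact. Moreover, if that region helps anchor the protein, cleavage could release the core into the liquid, leaving mainly uncleaved molecules on the beads. Either route would give weaker bands of unchanged size.

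Another possibility is that the scrapie PrP was already trimmed by brain proteases. That would fit only if the untreated bands already ran at core size, and would not explain surviving full-length protein.

The most likely reading is therefore a working digest, with a fraction of scrapie PrP protected by its adsorbed state. Confidence in that is moderate, and the exact mechanism is less certain. Digesting harder until a shift appears risks stripping away the material being measured, and might never produce the expected pattern.

The run should be kept, with lots compared by their signal without enzyme and the resistant signal reported separately. Two checks are worthwhile: digesting the same scrapie homogenate in suspension under matching conditions, and blotting the bead digest supernatant for released core. A normal shift in suspension would support a surface effect, whereas no shift there would justify revisiting the digest.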